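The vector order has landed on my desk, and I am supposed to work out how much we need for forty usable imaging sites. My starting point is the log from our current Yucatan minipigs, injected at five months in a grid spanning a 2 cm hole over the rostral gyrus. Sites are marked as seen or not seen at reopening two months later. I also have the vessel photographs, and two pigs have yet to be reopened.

Dividing forty by the fraction seen would treat every hidden site as a failed injection, and I could end up ordering too much vector and using too many pigs. At this age the skull remodels, so lateral cortex tends to pass under bone while medial cortex stays exposed. Our log may partly reflect where we injected.

I'll first locate every entry on the vessel photographs and sort it as fluorescent, exposed but dark, or out of view. Sites out of view tell me nothing about expression. For the remaining pigs, I'll ask the surgeon to trace missing sites to the rim, enlarge the hole laterally, resecure the protective disk, and look again.

Then I'll budget for a better layout, with sites running front to back in the medial half, leaving room for the objective and avoiding the sagittal sinus and its veins. The injections needed equal forty divided by the usable fraction of medial sites. I'll multiply that by the volume per injection and add loading losses. No safe offset has been established, so we'll measure rim distances at both surgeries before I fix the number of sites per pig.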